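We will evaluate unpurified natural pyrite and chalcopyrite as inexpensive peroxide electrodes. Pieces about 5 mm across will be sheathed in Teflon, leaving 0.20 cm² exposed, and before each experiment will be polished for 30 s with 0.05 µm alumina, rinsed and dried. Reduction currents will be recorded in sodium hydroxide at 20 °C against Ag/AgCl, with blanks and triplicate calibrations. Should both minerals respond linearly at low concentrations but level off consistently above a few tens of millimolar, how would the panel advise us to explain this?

The shape of the curve is your best clue. Diffusion-limited current stays proportional to concentration, so a plateau means that something else has become limiting. Peroxide, largely present as HO₂⁻ in strong alkali, must interact with a finite number of surface sites, and once these are mostly occupied, their turnover sets the current.

One concern is that repolishing a natural mineral exposes different inclusions and changes its activity. However, a brief polish with such fine alumina removes very little material, and 0.20 cm² averages over small heterogeneities. Any variation would appear as scatter between calibrations. It would not produce a consistent bend in both minerals, so your triplicates would answer this concern.

Uncompensated resistance could also bend the response. At roughly 1 mA, a few tens of ohms costs a few tens of millivolts, which could add curvature but is unlikely to create a plateau unless the mineral or its contact is unusually resistive. Peroxide can also oxidise sulfides in alkali, although fresh polishing and cathodic operation limit the accumulation of products. If progressive damage dominated, you would see declining currents and a poorer response on returning to dilute peroxide without repolishing.

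I would explain the plateau as saturation of surface catalytic sites, with reduction becoming limited by surface kinetics. Fit the blank-corrected current to I = Imax·C/(K + C), report Imax per unit area and an apparent K for each mineral, and calibrate within the linear range. Treat K as an empirical half-saturation concentration, since the curve alone identifies neither the active sites nor a true binding constant.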